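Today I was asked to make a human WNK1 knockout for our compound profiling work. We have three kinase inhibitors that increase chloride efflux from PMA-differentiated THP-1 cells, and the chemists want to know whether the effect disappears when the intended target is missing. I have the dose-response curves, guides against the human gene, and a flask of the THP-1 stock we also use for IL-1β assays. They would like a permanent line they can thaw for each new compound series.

A set of edited clones contains only the genotypes that survived weeks of growth. I therefore need to ask what could kill a WNK1 null. WNK1 helps restore chloride and potassium, and losing those ions promotes NLRP3 activation. In immortalized mouse macrophages with that pathway intact, nulls seem to drop out, probably through pyroptosis. Our THP-1 stock has the pathway too, so good guides might still leave me with only wild types and heterozygotes.

The chemists have no need for an inflammasome. I will start from caspase-1-knockout THP-1 cells, checking that LPS plus nigericin releases no IL-1β and that our compounds still increase efflux. Then I will edit WNK1, screen 30–40 clones by sequencing and immunoblot, and keep control clones from that same parent.

About a fifth might be null, but I am borrowing that expectation from limited mouse evidence, and human cells may behave differently. Editing our ordinary stock in parallel, and comparing both initial editing and final null yield, will show whether the background matters here.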